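When you crosslink an enzyme bound to zeolite through a silica-binding peptide, a short, cold treatment with dilute glutaraldehyde can leave much of it removable. With a thermostable β-glucosidase challenged with betaine, which releases the peptide, expect 0.5% glutaraldehyde to leave about half as much bound activity as 10%, and 3% about a fifth less. The missing enzyme is still active, but it elutes because it is insufficiently crosslinked. Cold, mild acidity and sparse loading may explain why so much crosslinker is needed.

At 10%, this enzyme and a similarly tagged thermostable xylanase and mannanase show no detectable elution. They keep roughly half their activity after a dozen short cycles at 80 °C. That is more than without crosslinking, although the uncrosslinked mannanase does better over early cycles. Expect the particles to clump.

Little or no crosslinking is still right for single uses where released enzyme is acceptable, or when binding only has to survive ordinary pH 6 phosphate washes, which the peptide withstands alone. Skip crosslinking entirely if you plan to elute later.

Whether weakly crosslinked enzyme leaches during hot reactions is not established. For fragile enzymes, other supports or other crosslinking conditions, or to see whether less will do, compare 0%, 0.5%, 3% and 10% over a few cycles of your real reaction. Assay the particles and particle-free liquid against the starting activity. Enzyme in the liquid points to too little crosslinking, and total activity falling as the dose rises points to too much. Choose the dose that leaves the most activity on the particles.

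To verify crosslinking, challenge an aliquot with three five-minute, room-temperature rounds of 100 µL of 1 M betaine at pH 6. Assay the eluates and particles, and include an uncrosslinked control, which should release its enzyme. Buffer washes cannot reveal under-crosslinking.

For a thermostable glycosidase that must stay on zeolite, bind about 20 µg of enzyme to 5 mg of support and wash with 50 mM phosphate at pH 6. Resuspend in 100 µL of 10% (v/v) glutaraldehyde. Taking that as the final glutaraldehyde content, this means 40 µL of 25% stock plus 60 µL of buffer. Rotate for 1.5 hours at 4 °C, then wash three times with 500 µL of buffer. For this short, cold treatment, start at 10% and confirm with betaine that your enzyme stays bound.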